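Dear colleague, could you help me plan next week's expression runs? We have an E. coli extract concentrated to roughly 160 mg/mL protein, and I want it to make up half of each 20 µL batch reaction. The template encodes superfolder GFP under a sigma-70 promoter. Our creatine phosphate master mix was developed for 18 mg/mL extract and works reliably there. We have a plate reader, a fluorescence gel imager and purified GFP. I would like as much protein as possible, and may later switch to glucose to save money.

The change that matters most is to increase the NTPs together with the extract. At 80 mg/mL, your existing mix could lose most of its usual yield, even after magnesium tuning. Doubling or tripling NTPs often wins much of it back, although the same addition inhibits dilute reactions.

1. Assay the extract's protein, excluding RNA, and calculate the final mg/mL.
2. Rebuild the master mix without NTPs. Prepare a separate stock, with 1× meaning final concentrations of 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP.
3. Use 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. Center the concentrated reaction on 2× NTP and about 14 mM added magnesium.
4. Cross 1×, 2× and 3× NTP with 18 and 80 mg/mL extract. If 3× still improves on 2×, continue toward 6×. An intermediate extract concentration may want less than 2×.
5. Optimize magnesium at the best NTP level, including extract carryover. Every 1× brings about 3.3 mM of nucleotide that binds magnesium.
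6. Run unboiled samples on SDS-PAGE beside purified GFP standards and quantify the fluorescent band. Extract autofluorescence would distort plate readings.
7. Repeat on different days, checking that extra NTPs help at 80 mg/mL and that the optimum lies above the one at 18 mg/mL.
8. Redo the grid when you move to glucose, since each energy source has its own optimum.
9. If you want faster synthesis, dialyze through a 10 kDa membrane against about 30 volumes of stirred feed. Titrate afresh, because dialysis lowers the NTP requirement, possibly back to 1×.

In batch, a realistic goal is to approach your 18 mg/mL yield. The mechanism is unresolved, and the evidence covers just one extract preparation method and one reporter. Let your own grid decide, particularly if you ever adopt T7 transcription.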